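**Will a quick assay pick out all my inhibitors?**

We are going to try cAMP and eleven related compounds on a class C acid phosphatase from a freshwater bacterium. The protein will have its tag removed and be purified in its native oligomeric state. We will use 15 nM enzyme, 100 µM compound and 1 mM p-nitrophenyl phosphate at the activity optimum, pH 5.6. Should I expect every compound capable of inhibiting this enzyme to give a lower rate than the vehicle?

**Best answer**

The usual worry is that a tag will disturb assembly and distort the response, but yours will be untagged and natively assembled.

What concerns me is the jump from "inhibits in this mixture" to "is capable of inhibiting". Even the direction of a ligand's effect can depend on the surrounding solution, so one mixture cannot speak for all. In your acidic assay a real inhibitor might look inert or raise the rate, and your list would come out too short.

So no, don't count on it. With cAMP, a class C enzyme can run faster at pH 5.6 and slower at pH 8, even without a tag. That behaviour is unexplained and rests on one enzyme and ligand, so I can't forecast your twelve. Measure them all at pH 5.6 and again in 50 mM Tris at pH 8, keeping salt, magnesium and detergent the same. Quench in NaOH and compare each with its own buffer's vehicle control. Give any stimulator a dose series across pH, and reject only those that inhibit under neither condition.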